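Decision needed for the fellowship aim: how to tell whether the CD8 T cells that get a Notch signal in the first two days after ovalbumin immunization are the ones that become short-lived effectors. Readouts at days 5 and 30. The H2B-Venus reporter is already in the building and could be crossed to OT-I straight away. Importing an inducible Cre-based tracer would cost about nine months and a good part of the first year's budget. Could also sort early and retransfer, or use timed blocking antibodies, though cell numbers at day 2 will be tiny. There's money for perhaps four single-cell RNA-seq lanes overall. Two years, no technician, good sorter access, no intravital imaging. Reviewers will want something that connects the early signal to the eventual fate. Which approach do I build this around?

Build it around early sorting and retransfer, which links signal to fate within your budget. Start the OT-I cross now. Venus alone won't preserve that history, because division dilutes it and later signaling adds more.

- Pilot the day 2 yield, seeding about a million OT-I cells per donor and pooling enriched lymphoid tissues. Confirm that Notch blockade lowers Venus.
- Sort Venus-high and Venus-low cells matched for division and activation. Cotransfer 500 to 2,000 of each, congenically distinguished, into immunization-matched hosts. Score numbers, KLRG1 and CD127 at days 5 and 30.
- Block Notch1/2 early versus late to test necessity, allowing for antibody persistence. This is also your fallback if recovery is poor.
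- Use two hashtagged sequencing lanes per readout.

Import the Cre tracer only if tracing without retransfer becomes essential.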